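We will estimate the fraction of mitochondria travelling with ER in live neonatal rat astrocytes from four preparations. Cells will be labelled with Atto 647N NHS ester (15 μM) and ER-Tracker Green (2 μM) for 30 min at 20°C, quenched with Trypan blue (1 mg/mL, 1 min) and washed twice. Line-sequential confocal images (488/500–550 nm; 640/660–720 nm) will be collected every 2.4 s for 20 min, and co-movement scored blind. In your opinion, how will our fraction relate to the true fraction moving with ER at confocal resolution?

Let's draw the two labels first. Atto 647N is a lipophilic cation, so its NHS ester can enter live cells, accumulate in mitochondria and attach to proteins there. ER-Tracker Green marks the ER. To inflate our fraction, something would have to make one moving object appear in both channels.

Spectral leakage is the obvious candidate, so we put the spectra side by side. The green dye emits near 510 nm and is essentially unexcited at 640 nm. Atto 647N emits near 665 nm, so even if 488 nm excites it slightly, it contributes virtually nothing at 500–550 nm. With the lasers alternating, leakage should be far below the brightness of an ER tubule, which it would need to approach to fool a scorer. Protein-bound Trypan blue can fluoresce in the far red, but live cells exclude it, and residue after two washes won't resemble moving mitochondria.

Next we check timing. At roughly 0.1–0.5 µm per second, a mitochondrion moves about 0.2–1.2 µm between frames, which we can track. The channels are recorded only milliseconds apart on each line, so their displacement is negligible. Our 500 or so frames could bleach the green label and hide fine tubules, but modest laser power should preserve them, and comparing early and late frames would reveal a serious loss.

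We might also worry that ER is so widespread that mitochondria overlap it by chance. That would undermine a static overlap score, but we are scoring ER features moving along with mitochondria over successive frames, which is much harder to mimic. Confocal imaging cannot establish molecular tethering, and our question doesn't require it.

We should therefore expect our fraction to approximate the true fraction moving with ER at confocal resolution, with no appreciable inflation from channel leakage.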